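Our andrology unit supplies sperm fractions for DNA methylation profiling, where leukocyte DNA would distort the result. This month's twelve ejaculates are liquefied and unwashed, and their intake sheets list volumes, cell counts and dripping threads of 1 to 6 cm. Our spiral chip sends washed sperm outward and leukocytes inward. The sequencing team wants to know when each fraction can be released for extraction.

Release fractions on measured leukocyte removal. Viscous semen can send most leukocyte-sized particles into the sperm outlet even after 50-fold dilution, while sperm recovery looks normal.

1. Flag threads over 2 cm, because intermediate viscosity also interferes. Thinner samples should separate immediately.
2. Dilute about 50-fold. Each pass roughly halves the volume, so start with more than 16 times the dead volume.
3. Spike a test aliquot with fluorescent 10-µm beads to make the large-particle stream visible.
4. At the washed-cell flow rate, run four passes, recirculating the outer output and discarding the inner. In flagged samples, the first one or two mainly condition the fluid, apparently by clearing gel-like material. Only later passes purify.
5. Count beads and sperm after every pass. Multiply the individual bead retention fractions to get cumulative carryover, because retention changes between passes.
6. Confirm by imaging that beads return to the inner wall. If they never do, dilute further or prewash.
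7. Extract only when actual leukocyte counts meet the assay's limit, because this procedure rests on limited evidence from surrogate beads.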